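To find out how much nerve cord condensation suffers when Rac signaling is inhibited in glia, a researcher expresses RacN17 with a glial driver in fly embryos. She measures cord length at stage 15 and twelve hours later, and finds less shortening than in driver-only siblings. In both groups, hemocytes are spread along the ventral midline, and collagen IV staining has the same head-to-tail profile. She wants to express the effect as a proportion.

A cord that starts at length L0 and ends at L1 has lost L0 − L1. Dividing by its starting size gives S = (L0 − L1)/L0, which allows embryos of different sizes to be compared.

If the manipulation removes a proportion p of normal shortening, then S(experimental) = (1 − p) × S(control). Rearranging gives p = 1 − S(experimental)/S(control).

An extra term enters when RacN17 is expressed in hemocytes as a substitute for removing them. Those cells remain in the head and overload it with collagen IV, and the accompanying gut and cord damage inflates the apparent need for hemocytes. That question requires embryos without the cells.

Here the transgene acts in glia, the hemocytes have dispersed, and collagen is distributed normally. There is no trapped population to contribute such a term. She should calculate S for each embryo, insert the group means into the formula, and obtain a confidence interval by resampling embryos. The result is the proportion of shortening lost through glial RacN17 expression.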